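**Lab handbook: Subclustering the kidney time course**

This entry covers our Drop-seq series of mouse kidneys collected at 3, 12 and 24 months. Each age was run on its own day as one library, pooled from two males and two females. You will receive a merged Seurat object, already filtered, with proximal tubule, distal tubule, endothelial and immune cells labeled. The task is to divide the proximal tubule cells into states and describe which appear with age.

1. **Compare the libraries within every major cell type before you subset.** For each pair of ages, flag genes whose log2 fold change is above 1 in all types or below −1 in all types. Age and library coincide here, so within tubule cells alone a library artifact looks just like aging.

2. **Read the flagged genes individually.** Retain coherent programs, such as an interferon response, because aging can affect the whole organ. Treat a handful of functionally unconnected genes as suspects.

3. **Add the suspects, Cmss1, Cdk8, Gm42418 and Malat1 to the exclusion list.** The customary mitochondrial, ribosomal, sex and dissociation sets miss Cmss1 and Cdk8, which can climb across an entire mouse library and distort its subclusters. Ambient correction may leave them elevated. Confirm the symbols in our annotation, since an unmatched name removes nothing.

4. **Filter the tubule subset's variable features before scaling and PCA.** This stops the genes from steering the clusters while preserving their counts for inspection.

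   ```r
   pt <- FindVariableFeatures(pt, nfeatures = 3000)
   VariableFeatures(pt) <- head(setdiff(VariableFeatures(pt), exclude), 2000)
   ```

5. **Run an unfiltered version alongside.** Compare loadings, markers and library composition, expecting real states to persist with coherent markers. The named genes are listed on observational grounds and do not trouble every dataset, so this shows whether they matter in ours. Distrust them as differential expression hits too.

6. **Assign sex from Xist and Y-linked counts.** Check age-specific clusters for both sexes, remembering that proximal tubule normally differs by sex. A cluster from one sex in one library, with Cdkn1a and Fkbp5 also raised in another cell type, may represent one stressed animal. Consider removing it, and record any removal.

7. **Report age effects as provisional.** Only replicate libraries can firmly distinguish age from run day.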